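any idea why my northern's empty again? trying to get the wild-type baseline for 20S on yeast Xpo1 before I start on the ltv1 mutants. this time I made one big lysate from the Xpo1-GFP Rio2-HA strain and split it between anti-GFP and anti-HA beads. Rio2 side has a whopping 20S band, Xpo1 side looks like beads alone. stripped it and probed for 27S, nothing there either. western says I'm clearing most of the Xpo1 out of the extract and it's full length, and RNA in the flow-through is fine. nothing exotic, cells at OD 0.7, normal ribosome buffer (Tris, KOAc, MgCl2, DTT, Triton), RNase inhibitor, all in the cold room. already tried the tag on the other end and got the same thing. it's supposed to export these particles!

Most likely it's the buffer. Standard ribosome buffer can lose Xpo1's pre-ribosomes while working fine for Rio2, possibly through loss of RanGTP.

Try 15 mM Na2HPO4, 10 mM NaH2PO4 (pH 7.2), 150 mM NaCl, 2 mM EDTA, 50 mM NaF and 0.1 mM vanadate, with protease and RNase inhibitors. Lyse in 20 mM HEPES pH 7.5, 10 mM KCl, 2.5 mM MgCl2, 1 mM EGTA, 1 mM DTT and 0.1 mg/ml cycloheximide, clear, then add two volumes of the phosphate buffer and NP-40 Alternative to 0.2% final. Bind for two hours cold and wash four times in phosphate buffer with 0.2% NP-40. Swapping detergent alone may not suffice.

This isn't widely tested, so split one extract between your buffer and this one, with untagged controls, and blot for Rio2-HA too. Look for 20S, 27S and 35S. Expect much weaker 20S than with Rio2, since little is in transit, and load the whole RNA eluate.

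If it's still empty, add 2 to 5 µM GTP-loaded Gsp1-Q71L (or human RanQ69L) at lysis in your magnesium buffer, bind for 30 to 60 minutes and wash quickly three times. GTP alone won't do it. Failing that, try a short galactose induction of GTP-locked Gsp1 (it's toxic), or crosslink cells with 1% formaldehyde for 10 minutes, reverse the crosslinks and use RT-qPCR.

Added Ran lets complexes form in the tube, so you'd be measuring the ability to bind Xpo1. For export itself in the ltv1 mutants, use 5' ITS1 FISH, with a leptomycin-treated xpo1-T539C strain as your positive control.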